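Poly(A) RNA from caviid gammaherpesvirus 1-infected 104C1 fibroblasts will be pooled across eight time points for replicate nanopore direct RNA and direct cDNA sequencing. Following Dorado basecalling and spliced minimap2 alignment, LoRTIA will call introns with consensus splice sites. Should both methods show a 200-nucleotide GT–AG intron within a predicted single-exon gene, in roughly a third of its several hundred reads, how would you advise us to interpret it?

Consider what happens to one of these transcripts. It is made in the nucleus, where host spliceosomes can act on it whatever the annotation says. It is then exported, spliced or intact, and remains in the cell until decay or lysis. Once denaturing lysis stops the spliceosome, handling can break the RNA, but will not neatly remove 200 bases and rejoin the ends.

During cDNA synthesis, reverse transcriptase could jump between short repeats and mimic an intron. In direct RNA sequencing, however, the original strand passes through the pore, so that jump cannot explain the shared gap.

Basecalling or alignment errors deserve a thought because both datasets use minimap2, which favours GT–AG boundaries. But nanopore deletions are usually a few bases long. Error would have to remove the same 200 bases from around a hundred reads or more, across two chemistries. That is very unlikely if the reads align well on both sides. A deletion in some viral genomes would also appear in both libraries, but would rarely land exactly on splice signals.

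I would interpret this as a real intron, with spliced and unspliced RNAs from the locus, and annotate it on the strand given by the direct RNA reads. If it lies wholly within coding sequence, removing 200 bases shifts the frame, so work out the predicted product. Report the one-third as a share of pooled reads, since it could reflect partial splicing throughout infection or efficient splicing at one stage. Junction RT-PCR on individual time points would distinguish these.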